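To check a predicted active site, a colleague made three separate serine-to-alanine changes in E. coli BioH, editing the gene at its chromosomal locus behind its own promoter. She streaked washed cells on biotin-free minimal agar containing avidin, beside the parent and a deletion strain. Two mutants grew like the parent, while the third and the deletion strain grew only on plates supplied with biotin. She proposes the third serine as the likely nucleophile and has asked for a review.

Her reading is sound. Growth can be deceptive in biotin complementation when an esterase is overproduced, typically from an induced multicopy plasmid. The vitamin is needed in such small amounts that an abundant, badly damaged enzyme may satisfy the cell, sometimes even without its nucleophile. Such experiments have to be scored at the lowest expression that lets the wild type grow well.

Here each allele sits in the chromosome under the native promoter, so the enzyme is not being overproduced and there is no induction to remove. The deletion strain shows that stray biotin is not supporting growth, and the supplemented plates show that the failing mutant is viable.

She can score the plates as they stand. The two serines that tolerate replacement are probably not catalytic, and the third is the candidate to pursue. The usual confirmation still applies, because misfolding would look the same on agar. She should purify that variant, check that it is folded, and compare its activity with the wild type's at several enzyme concentrations.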